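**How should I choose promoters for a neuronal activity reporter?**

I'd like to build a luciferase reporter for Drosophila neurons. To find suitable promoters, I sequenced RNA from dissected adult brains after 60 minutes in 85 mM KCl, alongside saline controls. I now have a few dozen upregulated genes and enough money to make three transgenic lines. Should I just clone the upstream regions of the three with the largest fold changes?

You could end up building three stress reporters. After an hour in KCl, fly brain hits are mostly heat-shock and other stress genes, while activity markers such as hr38 and sr remain weak. That timing suits optogenetic and thermogenetic stimulation, but potassium induces transcription more slowly.

Before cloning, repeat with 90 minutes of continuous KCl, lyse immediately, and rank genes against 90-minute saline controls. Check that hr38 rises clearly. The best time is not firmly established, so add 120 minutes if possible, and confirm your three choices with another stimulus.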